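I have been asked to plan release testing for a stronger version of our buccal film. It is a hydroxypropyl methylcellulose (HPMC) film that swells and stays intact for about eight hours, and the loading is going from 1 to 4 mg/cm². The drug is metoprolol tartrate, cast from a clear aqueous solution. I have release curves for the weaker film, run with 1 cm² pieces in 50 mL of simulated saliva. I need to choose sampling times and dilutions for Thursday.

Can I use the old curves as my guide? That goes wrong when a lasting gel carries amorphous nanoparticles of a poorly soluble drug. Such particles can dissolve faster than the drug escapes, and the supersaturated drug probably precipitates inside. A stronger film can then release fewer milligrams than a weaker one.

My gel is long-lived, but metoprolol tartrate is very soluble in water and went in as a solution. A few milligrams will stay well below saturation in the swollen film, so nothing drives precipitation. Ordinary swelling and diffusion should govern release, and I can plan as usual.

I will start by assuming a similar fraction released at each time. Expected concentration is measured payload × area × fraction released ÷ medium volume. At nominal loading, complete release gives 4 × 1 ÷ 50 = 0.08 mg/mL, or 80 µg/mL. I will keep the existing sampling times and dilute four times more than before, so the same standards will serve. Then I will run both strengths together, correct for withdrawn samples and compare the curves.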